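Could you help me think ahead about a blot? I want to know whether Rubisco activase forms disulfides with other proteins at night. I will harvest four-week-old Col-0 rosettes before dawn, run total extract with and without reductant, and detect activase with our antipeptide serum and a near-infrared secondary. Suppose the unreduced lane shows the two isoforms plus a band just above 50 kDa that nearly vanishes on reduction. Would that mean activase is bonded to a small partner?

I would read that band as background for now. On Arabidopsis activase blots, omitting reductant strengthens signal at the Rubisco large subunit (RbcL). The antibody is probably binding nonspecifically to this very abundant protein, though why reductant matters is unknown. A complex at the same position is possible but less likely, so fading on reduction does not establish a partner.

Divide one reductant-free predawn extract in two. Bring one half to 2.1 M 2-mercaptoethanol, give the other the same volume of water, and load them with empty lanes between. Stain the blot for total protein and superimpose the antibody image to see whether your band lies on RbcL.

If it does and you still want to pursue it, obtain an activase knockout and run its extract unreduced, matching RbcL loading to Col-0. Full signal in the knockout means the band is off-target. Partial loss suggests a possible mixture, and complete loss shows dependence on activase.

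Start looking for a partner only after the band is missing from that lane and an independent method has found activase in it.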